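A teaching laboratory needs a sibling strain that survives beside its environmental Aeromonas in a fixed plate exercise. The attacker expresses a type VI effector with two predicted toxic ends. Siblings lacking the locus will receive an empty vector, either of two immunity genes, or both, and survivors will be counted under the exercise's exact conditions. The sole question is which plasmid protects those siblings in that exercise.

We will compare each strain's recovery against the full-effector attacker with its recovery against a secretion-deficient control. Kin assays can mislead when survival is used to declare a domain inactive, since a functional domain can spare kin while harming another species. Here, however, the question concerns only these siblings under these conditions, which the assay measures directly. Activity against other bacteria would not change the answer. We will therefore run the ordinary sibling competition and choose the plasmid that restores survival to the control level, even if it carries just one gene.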